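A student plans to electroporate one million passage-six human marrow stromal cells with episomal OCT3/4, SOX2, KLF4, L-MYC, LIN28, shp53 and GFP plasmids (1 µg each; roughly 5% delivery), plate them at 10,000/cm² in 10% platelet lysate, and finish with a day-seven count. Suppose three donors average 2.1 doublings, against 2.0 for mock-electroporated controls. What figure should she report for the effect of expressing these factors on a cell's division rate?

A day-seven count measures the whole culture, and about 95% of the starting cells received no plasmid. Could they hide a substantial effect in the rest? With no selection or sorting and only a week of growth, they easily could.

For every 100 cells plated, the controls yield 400 and the treated cultures about 429. If the 95 untransfected cells grow like controls, they supply 380, leaving about 49 descended from the five transfected cells. That is nearly tenfold expansion, or roughly 3.3 doublings against 2.0.

This estimate is too fragile to report, however. A difference of 0.1 doubling is only 7% in cell number, comparable to ordinary counting error. A culture average of 2.0 would imply no effect, while 2.2 would imply twice the normal rate. Even complete arrest of the transfected cells would give about 1.94. The calculation also assumes equal survival and that each transfected cell received every factor.

To measure the effect, she should sort GFP-positive cells and compare their growth with sorted controls given GFP plus a matching amount of empty vector, or follow their divisions by time-lapse imaging.

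She therefore has no reliable figure for the effect on an expressing cell's division rate. She can report only 2.1 versus 2.0 population doublings at roughly 5% delivery, which is compatible with either no effect or a large one.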